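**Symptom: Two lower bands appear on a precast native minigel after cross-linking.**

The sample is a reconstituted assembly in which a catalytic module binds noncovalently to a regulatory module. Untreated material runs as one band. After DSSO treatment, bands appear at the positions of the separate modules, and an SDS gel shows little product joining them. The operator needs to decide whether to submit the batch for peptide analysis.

**Possible cause:** Modified modules can part during electrophoresis despite staying together in solution. Evidence for this is limited, and real dissociation remains possible.

**Action:** Before discarding anything, compare treated and untreated material on the same size-exclusion column, using physiological buffer and similar concentrations. Choose a resin separating the assembly from free modules and aggregates. If elution matches, digest that peak. Otherwise, keep cleanly resolved intact fractions, discarding the batch only if these are insufficient.

**Note:** Scarce links between modules may reflect a small or lysine-free interface. Extra DSSO cannot supply missing residues.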